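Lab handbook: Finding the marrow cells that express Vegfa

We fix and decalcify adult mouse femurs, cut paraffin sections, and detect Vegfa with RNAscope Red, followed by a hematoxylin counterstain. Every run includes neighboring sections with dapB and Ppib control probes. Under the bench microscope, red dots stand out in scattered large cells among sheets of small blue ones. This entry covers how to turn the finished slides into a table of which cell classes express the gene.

Never call a cell negative from brightfield alone. Small marrow cells have little cytoplasm, and their dark, crowded nuclei hide red dots, while strong expressers stay obvious. The red precipitate is fluorescent, so you can look for hidden dots without restaining.

1. Photograph each field in brightfield. This records the morphology needed to classify cells, although most lineages also require markers.

2. Photograph the same field through a TRITC/Cy3 filter. This step matters most because it reveals dots obscured by hematoxylin. A widefield microscope with a mercury lamp is enough.

3. Choose an exposure that shows weak dots, adding a shorter one if bright cells saturate. Image dapB at identical settings so that its background is comparable.

4. Inspect the green channel. Bone and red cells autofluoresce, so distrust signal that also appears there or looks diffuse.

5. Overlay the images, outline cells in brightfield, and count dots in fluorescence. Leave dots on shared borders unassigned because either cell could own them.

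6. Set intensity, size and dots-per-cell thresholds so that fewer than 1% of dapB cells pass. Record "not detected" only when a cell is below threshold in fluorescence and Ppib confirms preserved RNA, since degraded tissue also looks blank.

7. Score the same cells both ways. For each class, divide the number positive only in fluorescence by the total positive in fluorescence. Measure this missed fraction yourself, because the evidence for masking is qualitative and limited to one transcript in mouse marrow.

8. Repeat the scoring with slightly different thresholds. The overlay and cutoff rules are sensible but unvalidated, so conclusions should survive small changes.

9. Present paired images with controls, and report percent positive separately from signal strength. The brightest cells need not be the only source, and enzymatic amplification makes brightness only a rough measure of abundance.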